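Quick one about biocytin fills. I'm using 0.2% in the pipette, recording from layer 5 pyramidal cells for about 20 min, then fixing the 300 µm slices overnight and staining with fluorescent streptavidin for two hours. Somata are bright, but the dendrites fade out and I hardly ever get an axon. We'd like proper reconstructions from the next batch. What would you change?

I'd change the staining first, since two hours is too short for streptavidin to penetrate a 300 µm slice well.

1. Fix overnight in 4% paraformaldehyde, wash well, then incubate in streptavidin at about 1:500 with 0.3 to 0.5% Triton X-100 for 48 hours at 4 °C, rocking. Wash for several hours afterwards.

2. Choose somata at least 50 µm deep, with the apical dendrite parallel to the surface. Superficial cells often lose their axons during slicing.

3. Fill for 30 to 40 minutes with low access resistance. Your 0.2% can work, but 0.3 to 0.5% helps with fine axons. Recheck the osmolarity.

4. Withdraw slowly until the membrane reseals, then leave the slice in oxygenated ACSF for about 30 minutes so the biocytin spreads.

5. Mount cell side up with a spacer, because flattening distorts reconstructions. Take a separate confocal stack for thin processes, letting the soma saturate.

Before the next batch, look at where your existing processes end. A bulb at the surface means they were cut, so adjust cell depth or slicing angle. Fading with depth suggests poor penetration or light scattering, while fading with distance even near the surface suggests underfilling. Try restaining a few old slices too, as they may be rescuable. If deep branches stay dim, clear the tissue.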